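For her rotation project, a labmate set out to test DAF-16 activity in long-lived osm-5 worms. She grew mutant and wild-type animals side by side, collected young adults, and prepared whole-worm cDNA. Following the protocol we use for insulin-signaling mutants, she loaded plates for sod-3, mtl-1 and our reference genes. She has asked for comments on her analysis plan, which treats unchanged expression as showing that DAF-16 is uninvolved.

The osm-5 mutation disrupts cilia, and another cilia mutant, daf-10, needs DAF-16 without inducing either reporter in young adults. Its signature lies mostly in reduced expression of repressed targets. She should therefore add dod-17, dod-24 and ZK6.11 and average their −ΔΔCt separately. Because other factors regulate them too, any decline must weaken significantly in a daf-16 null background before she credits DAF-16. Perhaps under half of daf-10 changes carry over to osm-5, so a flat panel calls for genome-wide profiling. Whether longevity needs DAF-16 is a question for double-mutant lifespans.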